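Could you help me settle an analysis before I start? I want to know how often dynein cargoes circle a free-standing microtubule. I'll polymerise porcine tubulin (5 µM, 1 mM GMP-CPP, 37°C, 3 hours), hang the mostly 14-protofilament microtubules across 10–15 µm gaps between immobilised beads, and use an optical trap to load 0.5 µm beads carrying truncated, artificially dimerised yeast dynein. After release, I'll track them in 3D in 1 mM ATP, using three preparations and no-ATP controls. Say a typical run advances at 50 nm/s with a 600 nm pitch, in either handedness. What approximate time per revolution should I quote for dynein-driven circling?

The period is the pitch divided by the forward speed, so 600 nm at 50 nm/s gives 12 seconds. If that proved misleading despite clean no-ATP controls, the cause would have to be something that appears only when the bead travels.

The main candidate is the lattice itself. Fourteen-protofilament microtubules have a supertwist, so a motor following one protofilament would circle without ever stepping sideways. However, that pitch is roughly 6 µm, which would take about two minutes per turn at your speed and give only one handedness. Your circling is ten times faster and goes both ways. The twist therefore adds or subtracts about 10% of the rotation, which matters for calculating sidestepping rates but cannot explain the circling.

The other candidate is a bead that rocks from side to side, perhaps because it cannot pass under the bridge, and is scored as rotating. A complete orbit is over 500 nm across, well beyond the likely fluctuations of an anchored bridge, and your 3D tracks will show whether lateral position and height oscillate a quarter-cycle apart. Obstruction would appear as stalls or incomplete arcs, so it is unlikely to pass unnoticed as a regular helix.

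Quote about 12 seconds per revolution, or five turns per minute, for a typical dynein-driven cargo of either handedness. That observed period needs no supertwist correction.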